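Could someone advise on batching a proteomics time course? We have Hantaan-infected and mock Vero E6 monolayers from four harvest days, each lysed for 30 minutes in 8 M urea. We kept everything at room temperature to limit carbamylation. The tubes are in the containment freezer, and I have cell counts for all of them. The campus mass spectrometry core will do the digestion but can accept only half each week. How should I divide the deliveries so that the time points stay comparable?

Before booking either delivery, treat those tubes as infectious. Hantavirus in cells can survive half an hour in 8 M urea, or even unheated 1% SDS. Being good at unfolding proteins or killing free virus does not qualify a reagent for infected cells.

Inside containment, test replicate lysates matching your heaviest cell load and smallest buffer volume. Clear the urea with two cycles of dilution and 100-kDa ultrafiltration, culture the retentates on fresh cells for at least 7–9 days, preferably with extra passages, and run immunostained plaque assays on the medium. Saline-treated infected cells taken through the same steps must yield virus, as must processed mock lysate spiked with a low dose.

One positive lysate rules out your treatment. In that case, consider harvesting again into 0.5% NP-40 for 30 minutes. This gentler detergent is the better candidate, though the evidence is slim and it needs the same check. Ask the core about detergent cleanup.

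Once you have a pass and biosafety approval, balance harvest day and infection status across both deliveries and randomise the run order.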